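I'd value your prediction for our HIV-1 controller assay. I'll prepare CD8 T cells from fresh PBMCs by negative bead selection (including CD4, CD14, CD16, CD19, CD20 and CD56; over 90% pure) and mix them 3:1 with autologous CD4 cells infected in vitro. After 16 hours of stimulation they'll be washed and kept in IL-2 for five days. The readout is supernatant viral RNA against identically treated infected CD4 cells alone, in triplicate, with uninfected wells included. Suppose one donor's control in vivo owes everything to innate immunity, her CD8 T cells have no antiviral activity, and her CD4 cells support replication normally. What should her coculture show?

Let's draw two wells with equal numbers of infected CD4 cells, add her CD8 preparation to one, and ask what else travels with it.

We first look for her innate effectors, since some NK cells express CD8 and IL-2 would sustain them. But the CD16 and CD56 antibodies remove NK cells and CD56-positive NKT-like cells, while CD14 removes monocytes. Even if the entire impurity were NK cells, we'd have about 0.3 per target. A more realistic rough figure is 1% of the preparation, or 0.03 per target. Those few cells, plus any stray γδ T cells, would have to prevent 90% of virus production to mimic a one-log effect, which is unlikely.

Next we consider the selection reagents. Anti-CD4 can block HIV entry, so carryover could matter. However, antibody-coated cells and beads stay on the magnet, and washing, including the wash at 16 hours, dilutes free antibody. Traces are unlikely to keep enough CD4 occupied for five days. Negative selection also leaves the CD8 cells themselves essentially uncoated.

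Finally we have stimulation and IL-2, which both wells receive, although the coculture holds four times as many cells. Competition for IL-2 and nutrients could trim virus output, but at ordinary densities with adequate medium we'd expect a modest shift. Stimulated CD8 cells can also release CCR5-blocking chemokines, but suppression by that route would be CD8 antiviral activity, which we've supposed she lacks. The wash removes residual inoculum equally from both wells.

So we predict robust replication in her coculture, with supernatant viral RNA close to that of infected CD4 cells alone, roughly within two- or threefold, and negative uninfected wells. She should score as having little or no CD8 suppression despite controlling HIV in vivo, because the preparation has largely removed the innate components responsible.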